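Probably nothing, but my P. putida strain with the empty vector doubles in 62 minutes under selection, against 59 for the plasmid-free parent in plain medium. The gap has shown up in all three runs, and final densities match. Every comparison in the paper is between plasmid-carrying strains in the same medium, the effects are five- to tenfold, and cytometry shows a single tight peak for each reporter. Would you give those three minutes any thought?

No, I would carry on. Three minutes is about 5%, and although it is probably real, it is an ordinary cost of maintaining a plasmid and growing with antibiotic. Your comparison changes both at once, so it can't say which is responsible, but nothing in the paper depends on knowing.

All the strains you compare carry a plasmid and share a medium, so that baseline cost is common to them, and it is far too small to explain five- to tenfold effects. The matching final densities and single tight cytometry peaks also give no hint of sick cultures or a sizeable subpopulation that has lost the plasmid.

Keep the empty-vector strain as your reference and harvest at matched optical density, as you normally would. If you want it on record, give both doubling times in one sentence of the methods, noting that only the vector strain was under selection. It doesn't need another experiment.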